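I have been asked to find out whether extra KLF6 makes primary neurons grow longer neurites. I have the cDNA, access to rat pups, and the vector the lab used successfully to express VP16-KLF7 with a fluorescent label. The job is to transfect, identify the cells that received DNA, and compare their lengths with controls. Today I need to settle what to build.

My first instinct is to copy the old design and make KLF6-2A-mCherry, since every red cell would then carry the gene. But a relative's tolerance of 2A doesn't guarantee KLF6's. I could forfeit something like two thirds of the added growth and call an active gene inactive, with no warning from fluorescence or a blot.

What would separate plasmids cost me? A few labeled neurons would miss KLF6, probably fewer than one in ten. That is much the smaller loss.

So I'll put plain KLF6, stop codon intact, under CMV and deliver it with EGFP plasmid at four parts to one. Controls will get EBFP in its place, with the same amount of DNA. I'll verify co-expression by antibody staining. Pups should be about a week old, because faster baseline growth in younger neurons may obscure the gain. On day three I'll trace βIII-tubulin in at least 200 green cells per condition, comparing culture means across at least three litters.

The case against 2A rests on little evidence, and the cause is unknown. If we later need one vector, I'll require it to match untagged KLF6 in parallel cultures.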